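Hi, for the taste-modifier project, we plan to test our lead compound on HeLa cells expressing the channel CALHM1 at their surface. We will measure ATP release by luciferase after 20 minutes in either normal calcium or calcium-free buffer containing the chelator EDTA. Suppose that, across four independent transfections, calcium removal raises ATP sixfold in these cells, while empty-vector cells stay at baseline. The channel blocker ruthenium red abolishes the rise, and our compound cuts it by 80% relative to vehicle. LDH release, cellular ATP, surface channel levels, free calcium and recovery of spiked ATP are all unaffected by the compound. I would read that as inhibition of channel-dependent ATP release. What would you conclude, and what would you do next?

If baseline is one unit and calcium removal gives six, cutting the rise by 80% leaves about two. That is a large effect across four transfections, so I want to see whether anything other than reduced channel-dependent release could produce it.

EDTA binds magnesium, which luciferase needs, and twenty minutes without divalent ions can loosen cells. But vehicle and compound share that buffer, the assay plainly detects a rise in it, and empty-vector cells stay at baseline. Together with the ruthenium red block, this ties the signal to CALHM1, even though that blocker is not very selective.

Could the compound inhibit luciferase or speed ATP breakdown? Losing two thirds of the total signal that way would show clearly in spike recovery, which is unchanged. Could it restore enough calcium to close the channel? It would have to overcome the chelator, and measured free calcium is unchanged too.

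Perhaps the cells run short of ATP. They normally hold millimolar concentrations against nanomolar to low micromolar levels outside, so a fivefold drop in flux from depletion would need a major fall in cellular ATP. There is none. Unchanged LDH argues against a difference in lysis, and unchanged surface levels exclude substantial channel removal. A twenty-minute endpoint might be near a plateau, but that would tend to understate inhibition, and it would not create it.

What remains open is how the compound acts. It could block the pore, alter gating, or work indirectly, for instance through membrane potential, since I know CALHM1 is voltage-sensitive. All of those still fall within the proposed reading, which makes no claim about direct binding.

I'm confident in concluding that the compound inhibits CALHM1-dependent ATP release in these cells, and that statement needs no further control. Next I would run a concentration series in the same assay to establish its potency for the taste project.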